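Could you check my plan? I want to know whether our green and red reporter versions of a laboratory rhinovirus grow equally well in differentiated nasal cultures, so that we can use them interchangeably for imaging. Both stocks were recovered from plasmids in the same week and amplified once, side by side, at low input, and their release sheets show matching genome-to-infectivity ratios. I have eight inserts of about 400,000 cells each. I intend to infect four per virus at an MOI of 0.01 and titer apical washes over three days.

Your single dose suits this question. The thing to consider in such a comparison is whether the stocks carry different loads of defective interfering particles, which titration misses. That is a concern when, for example, a passaged isolate is set against a plasmid-derived virus. The isolate can then look weak at 0.01 purely because of its stock, and you would need a dose series reaching down to 0.001.

Your stocks have the same short history and the same number of genomes per infectious unit, so there is no reason to expect that imbalance. Go ahead as planned.

1. Give each insert 0.01 × 400,000 = 4,000 infectious units, using one culture batch.
2. Wash off the inoculum and take a baseline sample.
3. Collect washes on the same schedule for both viruses, including early times while titers are still rising.
4. Compare log titers with virus, time and their interaction as fixed effects and insert as a random effect.

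Decide beforehand how large a difference would matter for imaging. Treat the reporters as interchangeable if the confidence interval falls within that margin.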